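A hasty reader takes a bright preparation of dye-treated virus-like particles as proof that they are well labelled. In fact, a minority of accompanying cell vesicles can hold almost all the dye, so improving the bulk signal need not improve the product.

Surface sulfur misleads similarly when a thiol is coupled to a film on gold. High doses raise the total, but much is bound to the metal, and the film is thinning. In both cases, picking the largest total can reward the wrong contributor.

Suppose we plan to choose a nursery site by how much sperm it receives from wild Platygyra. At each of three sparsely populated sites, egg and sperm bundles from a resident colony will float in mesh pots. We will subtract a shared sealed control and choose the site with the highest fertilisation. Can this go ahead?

This too ranks on a total with two possible sources. Selfed embryos add to it as vesicle dye and gold-bound sulfur do, so the winning site might simply have the most self-compatible donor.

A few percent fertilisation can be nothing but selfing, even with a negative control, and early scoring can miss selfing that starts late. Microscopy can distinguish tagged particles, but fathers can be identified only by genotype. Amend the plan:

1. Sample donors and nearby gravid colonies.
2. Pair each pot with a sealed control from its own donor, scoring both at three and six hours.
3. Rear larvae for 36 hours and genotype several hundred SNPs, allowing selfing in the paternity analysis.
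4. Rank sites by total fertilisation times the outcrossed fraction.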